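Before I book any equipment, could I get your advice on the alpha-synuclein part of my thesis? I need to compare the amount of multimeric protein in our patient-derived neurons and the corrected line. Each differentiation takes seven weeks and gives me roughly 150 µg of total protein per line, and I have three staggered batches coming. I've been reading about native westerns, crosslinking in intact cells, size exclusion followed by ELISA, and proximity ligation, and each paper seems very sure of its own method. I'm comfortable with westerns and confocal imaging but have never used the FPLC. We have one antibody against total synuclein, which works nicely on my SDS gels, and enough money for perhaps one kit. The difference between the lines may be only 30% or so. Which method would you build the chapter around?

I'd build it around intact-cell DSG crosslinking followed by SDS westerns. It captures multimers that fall apart on lysis and suits your skills, antibody and yield. Native gels and size exclusion are hard to interpret because disordered monomer runs large, and proximity ligation can't tell you size.

Optimise on spare neurons or a synuclein-expressing line, starting around 1 mM fresh DSG in PBS for 30 minutes at 37°C and quenching with Tris. Keep the ratio of cells to crosslinker constant. Load 10 to 15 µg in duplicate, include an uncrosslinked control, and fix the membrane in 0.4% paraformaldehyde for 30 minutes to retain monomer. Measure the ratio of the 60 kDa band to monomer, with DJ-1 dimer as your crosslinking control. Check now that your antibody sees crosslinked synuclein, ideally against a knockout.

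A 30% difference is borderline with three batches, so crosslink two or three wells per line, process both lines together and analyse by differentiation. Start a fourth if you can.

Save the kit money until the pilot works, as you may need a second antibody. Otherwise spend it on proximity ligation, which becomes the better lead method if you mean pathological oligomers rather than physiological multimers. There's no need to book the FPLC.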